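# Keep oblique photographs that show readable scars

When you identify animals by body marks, screening rules borrowed from fin matching can discard useful evidence. In boat-based photographs of Rice's whales, the depressed scars of healed cookiecutter shark bites can stand out in oblique views and help with matching. These scars are often the main identifying feature of whales with non-distinctive dorsal fins, so accepting only broadside views throws away frames that could help identify them.

One possible explanation is that shading reveals a scar's relief at an angle. Another is that the useful oblique frames are simply closer, better lit, or show more of the body, with no benefit from angle itself.

Either way, keep frames showing readable fin or body features, whatever their angle or distance, and catalog the best views from both sides and several angles. Leave out those too distant, blurred, or incomplete to show detail. Confirm a match only when two examiners agree and one feature is conspicuous, and require multiple body marks when the fin is non-distinctive.

Grade image quality separately from fin presentation. For every photograph, add focus (1 excellent, 4 moderate, 9 poor) and contrast (1 ideal, 3 reasonable, 9 poor). Give photographs containing the fin a second grade by also adding angle (1 perpendicular, 2 slight, 9 oblique) and fin visibility (1 complete, 8 obstructed). On both scales, 12 or more is poor. An otherwise flawless oblique photograph therefore rates poor for the fin, however clearly it shows a scar. Neither grade directly measures scar readability, so look at the marks before discarding a frame.

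To learn whether oblique views are worth seeking, start before screening. Pair broadside and oblique frames of the same scars from the same surfacings, at similar distance and focus. Have two examiners who do not know the hypothesis score readability in shuffled order. Higher oblique scores support seeking those views. Equal scores justify simply keeping them. Lower scores favor broadside views, with oblique frames kept to fill gaps.

Generous retention is practical in a small, manually matched catalog, though some whales will still go unidentified. Don't assume that it carries over to large catalogs, and check first in other species or with flat or fresh scars. Low-quality images can cause matching errors, so exclude them or correct for photo quality when estimating abundance.

A complete broadside or slightly angled view remains the right standard when matching on fin outline alone, because oblique angles foreshorten the outline. When body scars carry the identification, keep any frame in which you can read them.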